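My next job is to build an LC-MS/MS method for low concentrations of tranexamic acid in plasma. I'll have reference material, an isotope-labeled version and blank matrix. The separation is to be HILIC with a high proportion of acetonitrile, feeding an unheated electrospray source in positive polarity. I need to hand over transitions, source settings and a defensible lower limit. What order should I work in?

A peak in an MS/MS chromatogram comes only from ions that the first mass filter lets through. With this source and solvent, tranexamic acid arrives mostly as [M+ACN+H]⁺, 41 units heavier than [M+H]⁺. More acetonitrile and faster flow both widen the gap. If I selected m/z 158 from habit, I could be watching a tenth or even a hundredth of the signal and blaming poor ionization.

So my first injection will be a standard, through the column, in full scan at working settings. I want to see whether 199 elutes with 158 and how large it is. Flow injection won't do, since it can double the apparent ratio of [M+H]⁺ to adduct. I'd run the same scan for another amine or source, where dominance isn't established.

I can start from conditions known to work: 75% acetonitrile with 25% aqueous ammonium bicarbonate (10 mM, pH 7.4), flowing at 0.1 mL/min. I'll set nebulizing gas to 1.5 L/min, drying gas to 18 L/min and the desolvation line to 280 °C. With each adjustment, I'll write down both ions' absolute intensities.

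Could I push the signal back into 158? I could only partly. Slower flow raises its share, and more drying gas and a hotter line recover some, but the adduct stays ahead. Lowering the nebulizing gas has thinner support and costs total signal, so I'd check whether 158 actually grew.

Because I have the labeled compound, I can quantify the adduct itself. I'll use 199.3 → 95.1, confirm with 199.3 → 123.2, and calibrate on area ratios to the labeled adduct.

High spikes won't help me choose, because both precursors give the same concentrations there. The adduct's roughly sixfold lower limit is inferred only from separate signal-to-noise estimates, so I'll calibrate down to the level we need and verify accuracy at that level.

If my scan shows hardly any adduct, I'll keep [M+H]⁺. If it shows a large one, I'll measure low plasma spikes with both precursors in the same batch and hand over the one with better signal-to-noise, accuracy and precision.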